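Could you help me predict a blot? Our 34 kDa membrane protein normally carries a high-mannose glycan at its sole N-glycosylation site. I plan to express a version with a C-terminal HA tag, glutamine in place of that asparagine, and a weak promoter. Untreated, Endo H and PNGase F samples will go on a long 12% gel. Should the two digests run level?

Expecting different enzymes to give the same band can be risky, because small chemical differences sometimes move a protein more than their mass suggests. With a glycosylated protein of this size, Endo H leaves a 0.2 kDa GlcNAc, and its product can sit visibly above the PNGase F product. Comparing them in neighbouring lanes tests whether a gel detects that last sugar.

For this to happen, though, there must be a glycan to cut. Your glutamine substitution removes the only attachment site, so neither enzyme has anything to change. Run the blot as planned, and expect both digests to be level with each other and with the untreated sample.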